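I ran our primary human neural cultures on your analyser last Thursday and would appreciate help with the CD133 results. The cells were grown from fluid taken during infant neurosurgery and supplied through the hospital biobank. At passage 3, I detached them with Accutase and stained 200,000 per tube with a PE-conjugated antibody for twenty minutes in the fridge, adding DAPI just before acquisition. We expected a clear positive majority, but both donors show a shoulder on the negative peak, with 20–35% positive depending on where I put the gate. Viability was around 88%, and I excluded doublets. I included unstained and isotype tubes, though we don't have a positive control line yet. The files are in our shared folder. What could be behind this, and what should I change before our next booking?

A shoulder usually means dim staining overlapping the negatives, so I wouldn't trust an exact percentage yet. I'd consider three causes, in this order.

1. The stain may be too weak. Titrate the antibody from a quarter to four times your current amount, with Fc block, for 30 minutes at 4°C. Keep Accutase to about five minutes, and try a second clone, since AC133 recognition varies with glycosylation and differentiation.

2. The cultures may really be mostly negative. Ask the biobank about diagnosis, gestational age and whether the fluid was undiluted CSF or later irrigation washout. In preterm intraventricular haemorrhage, the first CSF drawn tends to give a positive majority, while washout cultures can sit in your range even at passage 3. If yours were washout or pooled, request the first draw alone in future. Check that your expected majority comes from comparable material.

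3. The cells may be differentiating. Harvest at 70–80% confluence, a day after feeding with fresh EGF and FGF2, and compare an earlier passage if available.

The quickest way to separate these is to borrow Caco-2 or NTERA-2 cells and stain them alongside yours. If they are dim too, fix the staining. If they are bright, look to your cultures and check SOX2 and nestin, as neural progenitors can be CD133-negative. You can then sort and expand the positives if needed.

For the booking, bring a DAPI-only tube to set the PE gate, and plot PE against an empty channel to expose autofluorescence. Report median fluorescence alongside percentages.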